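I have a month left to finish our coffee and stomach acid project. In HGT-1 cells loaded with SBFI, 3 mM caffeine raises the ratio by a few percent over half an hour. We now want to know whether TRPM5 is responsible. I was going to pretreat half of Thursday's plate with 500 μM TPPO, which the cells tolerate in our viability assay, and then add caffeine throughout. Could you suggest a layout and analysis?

Spend the month on knockdown. At that dose, expect TPPO alone to raise the signal about as much as caffeine, and both together to roughly double it, regardless of good viability. You could wrongly dismiss TRPM5, although silencing it removes most of the response. Switching drugs is no cure, because nicotine lowers resting sodium and the TRPM4 blocker 9-phenanthrol overlaps SBFI's spectrum.

Prepare mock, non-targeting, TRPM5-silenced and TRPM4-silenced cells, looking for roughly 40–70% transcript loss by qPCR. Give each group six vehicle and six caffeine wells, in at least four independent experiments. Read at five-minute intervals, exciting at 340/380 nm and collecting at 500 nm.

At 30 minutes, take R(caffeine)/R(vehicle) − 1 as the response, where R is the ratio. Inhibition equals 1 − response(silenced)/response(non-targeting). Check that histamine gives no rise and that sodium-free buffer abolishes caffeine's.

Lower TPPO doses may behave differently, so titrate it alone if you want supporting pharmacology. At a dose with a flat baseline, compare combination minus TPPO with caffeine minus vehicle. Otherwise, leave it out.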